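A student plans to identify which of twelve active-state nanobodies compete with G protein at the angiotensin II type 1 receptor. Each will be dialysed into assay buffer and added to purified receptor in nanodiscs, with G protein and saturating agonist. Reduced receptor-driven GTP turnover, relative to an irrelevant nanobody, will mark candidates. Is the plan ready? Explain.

Model answer: Carryover from purification could disturb turnover, but dialysis deals with that.

The plan infers blocking from total output, which depends on both the amount of working target and its activity. A binder that increases the first can hide a fall in the second. In yeast, coexpressed active-state nanobodies can raise this receptor's agonist response twofold to more than tenfold, probably by helping it reach the surface.

That route requires a cell that is making and delivering receptor. Here every reaction receives a fixed amount of purified protein, so competition should lower turnover. The student should proceed, using equal receptor and G protein throughout, and take forward the nanobodies that reproducibly fall below the control.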